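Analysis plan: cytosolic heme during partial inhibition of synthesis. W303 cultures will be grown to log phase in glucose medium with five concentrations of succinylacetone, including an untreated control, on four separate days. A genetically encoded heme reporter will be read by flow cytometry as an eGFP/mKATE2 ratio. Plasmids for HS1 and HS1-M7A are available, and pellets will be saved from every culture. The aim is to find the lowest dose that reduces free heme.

Most investigators would select M7A, assuming that it starts 20-50% occupied and that HS1 is saturated. Those expectations come from S288C derivatives with defective HAP1. W303 has functional Hap1 and much less free heme, so M7A usually starts nearly empty and could give a flat dose response despite real depletion. HS1, expected near 70%, will therefore be our primary sensor.

1. We will confirm the HAP1 genotype of our stock.
2. For each sensor, we will obtain R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells. Each ratio R will be converted to occupancy as (R − R_empty)/(R_full − R_empty).
3. Before dosing, we will read both sensors in untreated cells and keep the one whose downward range most clearly exceeds replicate noise. This check is needed because the W303 baselines are thinly supported, the preference for HS1 is inferred from them, and M7A sometimes starts higher.
4. We will report each dose's change in occupancy from its same-day control, with a confidence interval.

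Low M7A occupancy alongside well-loaded HS1 will count as normal. Total heme will be assayed separately in the pellets.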